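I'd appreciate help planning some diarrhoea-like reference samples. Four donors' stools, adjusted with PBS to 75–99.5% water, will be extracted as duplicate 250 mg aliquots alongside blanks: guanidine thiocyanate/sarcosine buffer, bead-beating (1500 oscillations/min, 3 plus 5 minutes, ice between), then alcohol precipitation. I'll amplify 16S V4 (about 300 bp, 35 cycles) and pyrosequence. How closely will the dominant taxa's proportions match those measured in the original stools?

Let's start with what is in the tube. PBS dilutes every taxon equally. Going from 75% to 99.5% water is a fiftyfold dilution, so our thinnest aliquot holds about 5 mg of original stool, or roughly a few hundred million bacteria.

With fewer solids to cushion the beads, could we shear the DNA too much? We may get shorter fragments, but bead-beating typically leaves pieces of a few kilobases, and we need only 300 intact bases. To distort proportions, breakage would have to approach that length and differ between taxa. Even a smeared gel would probably leave our profile intact.

Could reagent DNA take over at 35 cycles? Even with poor precipitation recovery, we should have millions of genomes, far above normal reagent background, and our blanks will check that. We do need to mix each slurry just before aliquoting, since the solids settle.

So we should expect the dominant taxa to match the original stools closely across the whole range, about as well as duplicate aliquots match each other. Roughly, that means within a few percentage points, perhaps with a little more scatter at 99.5% water. DNA yield will fall, but the samples should still group clearly by donor.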